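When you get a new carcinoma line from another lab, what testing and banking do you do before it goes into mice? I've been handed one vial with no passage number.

I'd quarantine it, freeze a few vials early, and get mycoplasma, STR and rodent pathogen results before it goes into mice. Allow about four to six weeks.

Before thawing, ask the donor for the medium, original source, any engineered constructs, whether it has been through mice, and ideally a backup vial. Thaw into a T25 in their medium, without antibiotics so contamination shows itself. Use separate reagents and handle it last. Record the passage as unknown, count from P+1, and freeze two or three insurance vials at the first or second split.

Test for mycoplasma by PCR on medium left on nearly confluent cells for two to three days, and repeat after two weeks, since light infections can be missed just after thawing. Compare the STR profile with Cellosaurus or the donor's reference, looking for at least an 80% match for a human line. Mouse lines need their own STR panel, and a species PCR catches mixtures that STR misses. Ask your vet which rodent pathogen panel is required and whether human virus screening is needed. Also confirm any mutation, marker or reporter your study depends on.

Next, freeze a master bank of about 10 vials and expand one into a working bank of about 20. Use 1 to 2 million cells per vial in serum-containing medium with 10% DMSO, cool at 1°C per minute, and store in vapor phase nitrogen, ideally in two tanks. Send your formal test samples from the master bank harvest so the certificates cover that stock, and thaw a vial to check recovery.

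For each study, use a fresh working vial, injecting after two to four passages in log growth at over 90% viability. Run a pilot in about five mice first to learn the take and growth rates.

If it's misidentified, discard it. If it has mycoplasma, treat only if it's irreplaceable. If a repository sells the same line, buying it is often better value, because STR won't reveal passage-related changes in behavior.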